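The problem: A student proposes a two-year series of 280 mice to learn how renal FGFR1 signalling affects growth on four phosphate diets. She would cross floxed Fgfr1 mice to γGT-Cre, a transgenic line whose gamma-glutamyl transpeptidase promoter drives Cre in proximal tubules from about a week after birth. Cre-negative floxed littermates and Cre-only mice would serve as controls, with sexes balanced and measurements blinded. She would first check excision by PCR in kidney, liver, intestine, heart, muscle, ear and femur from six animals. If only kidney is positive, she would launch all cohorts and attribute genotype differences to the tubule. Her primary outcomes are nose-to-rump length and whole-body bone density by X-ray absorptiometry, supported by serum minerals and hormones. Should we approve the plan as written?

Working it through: I am being asked to treat a shorter mouse, or a lower density reading, as evidence about the proximal tubule. What physically makes up those numbers? Nose-to-rump length is essentially skull plus spine. Whole-body density averages the skeleton, with a substantial contribution from skull and teeth unless the head is excluded. Both also depend on feeding and pituitary hormones.

Could Cre itself alter them? The Cre-only mice cover that, and floxed littermates cover the allele and much of the background. Sex and observer bias are handled. Deletion in intestine or liver could change mineral balance, but she is testing both.

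That leaves deletion in bone, which the femur seems to settle. Does it, though? The femur comes from lateral plate mesoderm, the vertebrae from somites, and much of the face and front of the skull from neural crest. A transgene briefly active in one embryonic lineage would leave a permanent deletion there while sparing the femur. Onset in tubules after birth says nothing about earlier activity elsewhere. The ear offers some reassurance about neural crest, but it is an indirect sample. I know FGFR1 matters in craniofacial and skeletal development, so a shortened snout or altered spine could shift her outcomes with no renal contribution. Her panel contains none of the bones whose length she measures.

It also omits brain and pituitary, where FGFR1 loss could plausibly alter growth and puberty. Neither control group would reveal these effects, because they require both Cre and the floxed allele. Serum changes would not settle it either, since a real renal phenotype could coexist with a separate cause of small size.

I do not know that this line recombines in any of these places, and it may well be clean. But I am confident that her current screen cannot establish that, and a few more PCRs are trivial beside two years and 280 mice.

I would approve only after she adds skull, facial bone, vertebrae, brain and pituitary from the same six animals. If those are negative too, she can launch.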